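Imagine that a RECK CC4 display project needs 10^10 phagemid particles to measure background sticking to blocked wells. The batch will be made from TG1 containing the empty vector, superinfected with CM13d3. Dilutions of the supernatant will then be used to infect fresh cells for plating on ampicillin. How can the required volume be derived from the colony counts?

Each colony arises from a particle delivering ampicillin resistance. If a plate represents v mL of phage diluted D-fold, a stock of titer T gives C = Tv/D colonies. Hence T = CD/v.

For randomized CC4 libraries, CM13d3 superinfection lowers T by several logs, which calls for electroporation into DH5alpha carrying that helper. This batch contains only empty vector, which gives normal titers by superinfection.

Superinfect TG1 as planned, calculate T from a countable plate, and use 10^10/T mL for the background measurement.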